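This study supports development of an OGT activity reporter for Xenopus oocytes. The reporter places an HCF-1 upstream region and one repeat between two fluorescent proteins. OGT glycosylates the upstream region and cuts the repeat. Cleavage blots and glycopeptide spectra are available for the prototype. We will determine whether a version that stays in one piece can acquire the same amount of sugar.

Because OGT performs both reactions, how we prevent cutting matters. Substituting the cleavage-site glutamate strengthens binding and can depress nearby glycosylation, probably by sequestering OGT. We will therefore disrupt docking, replacing repeat threonines 17, 19, 21 and 22 with alanine, and confirm with a repeat deletion. After verifying loss of cleavage, we will compare each glycoform's share of total peptide signal. Agreement with the prototype's precursor and product will indicate that cutting is dispensable. Evidence for this design is limited, so we will also check that the upstream region binds frog OGT independently.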